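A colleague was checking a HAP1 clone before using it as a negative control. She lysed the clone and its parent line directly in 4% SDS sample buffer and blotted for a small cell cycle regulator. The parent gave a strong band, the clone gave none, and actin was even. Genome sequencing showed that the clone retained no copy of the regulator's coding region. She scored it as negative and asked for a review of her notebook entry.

Her reading is right. A blank lane deserves an extraction check when cells could be making a little protein, especially if its mRNA is abundant. SDS alone can leave a target underrecovered, and lysing matched pellets with and without 300 mM NaCl tests for that. This clone, however, has lost the entire coding region, so there is no product for a different buffer to recover. The parental band shows that detection worked. She can keep her usual buffer, file the blot with the sequencing data, and use the clone as planned.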